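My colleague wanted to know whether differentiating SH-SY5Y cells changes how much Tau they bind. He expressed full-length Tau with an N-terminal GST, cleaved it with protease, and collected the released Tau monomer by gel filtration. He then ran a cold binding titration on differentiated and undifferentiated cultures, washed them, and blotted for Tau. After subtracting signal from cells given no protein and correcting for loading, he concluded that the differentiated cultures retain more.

A binding curve describes the molecule actually added to the cells, including anything fused to it. A bulky partner left on Tau's N-terminus can abolish surface binding despite intact repeats, apparently by shielding a binding region. Here, however, GST was cut away and the monomer isolated before the assay, so that obstruction is absent and comparing tag orientations would add nothing.

His analysis is appropriate, including the subtraction that accounts for endogenous Tau. He should plot corrected signal against dose, show the variation across independent cultures, and report the difference as planned.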